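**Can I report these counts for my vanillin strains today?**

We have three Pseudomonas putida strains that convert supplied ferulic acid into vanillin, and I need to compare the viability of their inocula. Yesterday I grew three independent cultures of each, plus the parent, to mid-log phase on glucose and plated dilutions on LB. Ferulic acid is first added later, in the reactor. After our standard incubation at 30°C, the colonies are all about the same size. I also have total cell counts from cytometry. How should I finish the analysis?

A quick ranking can mistake slow recovery for death when the plated cells have been stressed by their own product. In that situation, colonies may keep appearing for around five days, and the strain that lags can turn out to have far more survivors. You would then need to follow each strain until its count stopped rising.

Your cells, though, were plated before they ever met ferulic acid. They had nothing to convert into vanillin, and they were growing exponentially on glucose. There is no product injury to delay them, which also fits the uniform colonies. Go ahead and report today's counts, worked up as follows.

1. For each culture, pick a dilution that gave about 30–300 colonies, and count them.
2. Work out CFU/mL by dividing the count by the product of the volume spread, in mL, and the dilution. Enter the dilution as a fraction, so that a hundred-thousandfold dilution is 0.00001.
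3. Divide that value by the same culture's total cells/mL. This is its culturable fraction.
4. Look at the parent, which should give nearly one colony per cell. If it is far off, check your pipetting, cell clumping, and cytometer gates before interpreting the others.
5. Give the mean and spread of the three independent cultures for each strain, and state the medium, temperature, and incubation time. Use that spread when deciding whether the strains really differ.

Label the results as inoculum viability, because they do not tell you how well each strain survives making vanillin. If you later sample the reactor during conversion, establish the counting time afresh by marking new colonies daily until every strain has had two days in a row without any. The five-day figure has limited support and may not carry over to your organism. For the plates now on your bench, your standard incubation is enough.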